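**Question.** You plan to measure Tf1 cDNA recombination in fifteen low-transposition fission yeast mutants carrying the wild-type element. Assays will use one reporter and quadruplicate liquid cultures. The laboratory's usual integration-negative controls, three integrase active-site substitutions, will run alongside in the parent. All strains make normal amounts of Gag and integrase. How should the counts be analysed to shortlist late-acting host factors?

**Model answer.** The analysis depends on mutant controls standing for the loss of exactly one activity. If they also lacked a second, the combined drop would be charged to the first. This happens with a Tf1 integrase frameshift: the missing protein would otherwise aid recombination, even without catalysis, so the baseline sinks and earlier defects slip through.

For that error to arise, the controls must be short of protein. These have active-site substitutions and normal integrase levels, so they retain its aid just as the host mutants do.

Use them without correction. Express recombinants per viable cell as a fraction of wild type, average the three controls, and place a cutoff slightly lower, guided by allele and replicate variation. Shortlist the mutants above it as candidates for a late step.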